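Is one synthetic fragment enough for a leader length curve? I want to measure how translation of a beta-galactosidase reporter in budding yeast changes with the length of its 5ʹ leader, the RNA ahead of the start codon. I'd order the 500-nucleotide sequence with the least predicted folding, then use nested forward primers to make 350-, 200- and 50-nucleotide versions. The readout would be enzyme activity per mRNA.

Best answer: No, because your primers change sequence along with length. In one budding yeast reporter and strain background, going from 50 to 500 nucleotides lowers translation about eightfold with your design, but only about twofold with known repressive cytosine-rich motifs excluded and the capped end fixed. Your enzyme's numbers could differ.

Exclude those motifs and upstream start codons, retain the first 50 nucleotides, and extend downstream, preserving the start codon's surroundings. Also order an independently designed, motif-free 500-nucleotide leader sharing only those ends. If the two long leaders give different activity per mRNA, redesign before blaming length.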